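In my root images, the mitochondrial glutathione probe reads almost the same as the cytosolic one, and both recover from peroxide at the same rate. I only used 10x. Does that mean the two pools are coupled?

No, those data don't show coupling. My first concern is that the mitochondrial probe may be partly or mostly in the cytosol, so that you measured the same pool twice. At 10x you cannot reliably tell, and some fusions, notably Grx1-roGFP2, import poorly into plant mitochondria.

I would work through the following in order.

1. Check localization with a 40x or 63x water objective on a confocal. Stain roots with about 200 nM MitoTracker Orange for 15 to 30 minutes and image the epidermis in the zone you measured. You should see moving puncta about a micron across that match the dye. Nuclear signal or a smooth rim around the vacuole means cytosolic probe. In that case, switch to mitochondrial roGFP2-Grx1, whose reversed domain order imports better, or to mitochondrial roGFP2 alone.
2. Check the probe's range. If it is roGFP2, it is normally mostly reduced in both compartments, so similar resting ratios are expected even from independent pools. Calibrate each line with 10 mM DTT and 5 mM dipyridyl disulfide at identical settings, then compare the degree of oxidation. Subtract background using untransformed roots, especially at 405 nm.
3. Check what limits recovery. A large peroxide dose can saturate both probes, and washout or tissue scavenging can then set the same recovery rate in both. Try a series from about 0.1 to 2 mM with fast perfusion, choose a dose giving partial oxidation, and image every 10 to 20 seconds in at least six roots per line.

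If targeting is clean and the kinetics still match, the similarity is probably real, but each compartment has its own glutathione reductase and could simply recover at a similar rate. To test coupling, perturb one side and watch the other, for example using a gr1 mutant to weaken cytosolic reduction. Slower cytosolic recovery with unchanged mitochondrial recovery would argue for independence, while slowing in both would justify looking for a link.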